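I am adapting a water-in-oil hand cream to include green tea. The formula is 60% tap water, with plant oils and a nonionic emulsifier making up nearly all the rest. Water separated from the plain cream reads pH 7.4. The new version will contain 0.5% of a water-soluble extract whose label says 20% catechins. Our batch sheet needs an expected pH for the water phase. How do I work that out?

Pencil in a value a little above 4, and measure before you make it a limit.

Catechins are very weak acids, with pKa values near 8, so calculating from them suggests pH 6 to 7. However, they are only a fifth of what you are adding. They keep best around pH 4 or below, which gives the manufacturer a reason to blend in acid. A few percent of food acid in the powder could use up the bicarbonate in your water, and your cream has little else to buffer it.

First, read the full specification for acidulants, carriers and a solution pH. An active content as low as yours hints at a formulated blend.

Second, divide the dose by the water fraction. Your 5 g/kg divided by 0.60 is about 8 g/L, a strength at which such a powder can put the pH two or more units below the catechin estimate.

Third, dissolve your lot at that concentration in your production water and read it with a calibrated meter. Use this value in place of my estimate.

Fourth, if your water supply varies, prepare the same concentration in distilled water. If it starts below pH 4.5, titrate it up to 4.5 with standard sodium hydroxide. Multiply the millilitres of base by its molarity and divide by the sample volume in litres to get milliequivalents per litre. If that exceeds your water's alkalinity in the same units, expect a pH below 4.5. Otherwise, expect a higher one.

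Finally, heat some finished cream at 80 °C until it separates, collect the water, and measure it at room temperature beside water from the plain cream.

My starting figure rests on a single product, and added acid is a likely explanation that has not been confirmed. Other brands, purified catechins or very alkaline water may give a much smaller fall.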